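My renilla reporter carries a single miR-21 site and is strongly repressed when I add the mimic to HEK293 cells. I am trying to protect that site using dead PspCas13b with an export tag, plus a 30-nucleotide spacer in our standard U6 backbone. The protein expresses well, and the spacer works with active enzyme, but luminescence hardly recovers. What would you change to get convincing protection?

The natural first move is adding more Cas13b, but extra protein cannot use guide that is stuck in the nucleus, where U6 transcripts mostly remain.

Change the guide cassette instead. After about 400 bp of human U1 promoter, put adenosine at +1, your spacer and the direct repeat. Retain the native downstream region (about ten nucleotides) and 3′ box, but no snRNA body, particularly stem-loop 4 or the Sm site. Your guide will now be capped and exported.

Measure recovery beside the U6 version, using unchanged protein and a non-targeting control for each backbone.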